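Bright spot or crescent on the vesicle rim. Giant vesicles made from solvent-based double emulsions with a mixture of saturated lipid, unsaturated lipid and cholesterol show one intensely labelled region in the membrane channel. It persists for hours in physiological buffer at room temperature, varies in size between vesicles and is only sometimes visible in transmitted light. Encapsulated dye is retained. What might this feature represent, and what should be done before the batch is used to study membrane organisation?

It is most likely a pocket of residual solvent, which concentrates lipid dye and may be too thin to see in transmitted light. A real liquid-disordered domain is also plausible with this mixture, and adhering lipid is less likely.

1. Take confocal z-stacks. A bulging lens suggests solvent, a thin cap suggests a domain, and an irregular lump suggests extra lipid.
2. Heat above the expected mixing temperature, often 45 to 50 °C, then cool slowly. Domains vanish and reform, whereas pockets generally persist.
3. Compare with electroformed vesicles of the same composition, using low light to limit oxidation.

If it is solvent, allow longer for dewetting or evaporation, then wash and recheck. Neither dye retention nor a clean rim proves the bilayer is solvent-free, so confirm any phase behaviour in vesicles made without oil.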